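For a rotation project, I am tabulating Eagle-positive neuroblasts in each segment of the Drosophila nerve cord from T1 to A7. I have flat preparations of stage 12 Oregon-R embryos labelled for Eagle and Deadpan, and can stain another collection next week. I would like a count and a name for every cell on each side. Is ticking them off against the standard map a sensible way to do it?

Ticking off NB2-4, NB3-3, NB6-4 and NB7-3 is customary, but it misses one thoracic cell in five and misnames NB3-3. In the thorax, the expected NB3-3 position holds an additional neuroblast, with the working name NB3-4.

Include Msh and Engrailed next week, and choose embryos that have finished delamination. The two posterior Eagle-positive cells with Engrailed are NB6-4 and NB7-3. Among the others, NB3-3 is the one without Msh. NB2-4 has Msh and lies anterolateral to it. NB3-4 also has Msh and lies just medial to it, in the thorax only.

Expect five cells per thoracic hemisegment, or thirty over T1 to T3. Expect four per abdominal hemisegment if you include the NB6-4 glioblast, and say whether you do. Recheck any thoracic four for a hidden cell, and confirm that the same embryo's abdomen lacks the medial cell with both Eagle and Msh.

Evidence is still sparse, so report how often you find all five. List markers beside names, because maps disagree about “NB3-4”.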